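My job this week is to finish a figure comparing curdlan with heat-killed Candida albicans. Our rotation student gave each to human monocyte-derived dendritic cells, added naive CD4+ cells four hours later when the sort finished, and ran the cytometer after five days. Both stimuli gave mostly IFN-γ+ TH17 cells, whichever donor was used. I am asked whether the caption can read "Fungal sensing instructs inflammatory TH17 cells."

I can't sign off on that yet. Both stimuli shared a four-hour head start, probably too brief for dectin-1 to deliver the active TGF-β that curbs IFN-γ. Every donor would inherit that bias.

I'll repeat the short schedule beside 48 h priming on matched cells, and spike duplicate short-primed co-cultures with 20 ng/ml active TGF-β1. Then I'll work out what proportion of IL-17+ cells also make IFN-γ. If it collapses under both treatments, our caption was describing our timetable. Meanwhile, it must say "after 4 h of priming."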